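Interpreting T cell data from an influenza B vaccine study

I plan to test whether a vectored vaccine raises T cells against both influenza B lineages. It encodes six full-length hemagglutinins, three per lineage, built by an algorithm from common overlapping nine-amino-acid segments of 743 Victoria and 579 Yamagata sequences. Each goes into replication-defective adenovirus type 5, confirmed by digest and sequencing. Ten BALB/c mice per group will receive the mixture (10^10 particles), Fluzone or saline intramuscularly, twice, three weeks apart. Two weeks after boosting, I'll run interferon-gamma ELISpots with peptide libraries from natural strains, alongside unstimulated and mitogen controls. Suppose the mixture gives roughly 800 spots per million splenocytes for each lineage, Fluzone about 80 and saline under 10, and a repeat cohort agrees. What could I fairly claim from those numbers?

ELISpot counts cells that release interferon-gamma on meeting the peptides supplied. With no empty-vector group, could the spots just reflect a reaction to adenovirus? Vector-specific T cells have no adenoviral antigen to recognize in these wells, and lingering general activation would appear in the unstimulated controls. With those low and subtracted, the vector cannot plausibly explain 800 spots. Natural-strain peptides also show that the cells recognize real viral sequences, and a weak Fluzone response is expected because inactivated vaccines mainly induce antibody.

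The two lineages share much of their hemagglutinin sequence, so some of the same cells may respond to both libraries, which still counts as recognition of both. The comparison is between complete vaccines, and the endpoint is immunogenicity, with protection being a separate experiment.

You can fairly claim that, in BALB/c mice two weeks after boosting, the mixture reproducibly induces strong interferon-gamma T cell responses to both Victoria and Yamagata hemagglutinin, at similar levels and about tenfold above Fluzone at the doses tested.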